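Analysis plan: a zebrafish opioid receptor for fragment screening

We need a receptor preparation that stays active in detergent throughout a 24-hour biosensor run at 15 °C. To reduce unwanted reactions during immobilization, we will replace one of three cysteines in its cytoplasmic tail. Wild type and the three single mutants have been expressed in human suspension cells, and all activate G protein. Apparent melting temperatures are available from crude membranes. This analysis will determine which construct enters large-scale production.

The primary outcome will be retained activity after purification. Membrane melting temperatures will exclude no candidate, because losing a palmitoylation site can go unnoticed in membranes yet strongly destabilize the purified receptor. Conversely, a mutant that looks poor in membranes can approach wild type in detergent.

1. We will purify all four proteins at small scale into the biosensor detergent, with identical ligand and cholesteryl hemisuccinate concentrations. Each G protein activation reaction requires about 20 ng of receptor.

2. We will heat samples at 40–42 °C, adjusting until wild type decays measurably, and transfer timed aliquots onto ice. Constructs will be ranked by A(t)/A(0), where A is background-subtracted activity. A ramp of 1 °C per minute will provide a secondary comparison. These results will override the membrane data.

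3. We will map palmitate in wild type and mutants by tandem mass spectrometry, since neither position nor membrane stability identifies the site. Trypsin and/or chymotrypsin digests will be prepared without reduction and alkylation, as reducing agents can cleave thioesters, and searched for an added 238.23 Da on cysteine. Nondetection will count as inconclusive because acylation is labile and often partial.

4. We will retain the acylated cysteine and replace another. Should the purified comparison prove impossible, preserving a mapped site will outrank a higher membrane melting temperature.

5. We will preserve N-terminal glycosylation and assess its contribution by comparing PNGase F-treated and mock-treated samples of both wild type and the acylation mutant. Losing both modifications may be worse than losing either.

6. We will measure the selected construct's activity after 24 hours at 15 °C before scaling up. Bacterially expressed receptor, if available, will serve as an unmodified reference.

Evidence for ranking reversals is limited to one receptor and one detergent system, so we will not assume one here. We will also report that substitution cannot distinguish palmitate loss from the side-chain change.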